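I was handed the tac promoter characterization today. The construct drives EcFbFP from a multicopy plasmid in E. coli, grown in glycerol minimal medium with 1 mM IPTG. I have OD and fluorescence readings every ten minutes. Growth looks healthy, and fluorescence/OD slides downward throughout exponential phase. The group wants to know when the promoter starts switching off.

First I need YFP behind the same promoter, in the same vector, host and medium, grown aerobically. Strongly expressed EcFbFP can fade in minimal medium, especially glycerol, while the promoter stays steady. Degradation is partly responsible, and flavin shortage is possible but unproven. Healthy growth doesn't rule this out.

I'll compare background-subtracted fluorescence/OD during exponential growth and call it a shutdown only if YFP falls too. If we need a flavin reporter, I'll move to iLOV and check that against YFP as well.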